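A requirement modelled on typical positives will exclude true cases that happen to be atypical. When maize geneticists trace a mutation restoring pollen fertility, they may demand its presence in every fertile descendant. Some descendants are fertile through new mutations elsewhere, so the correct gene gets eliminated. The cure is to tolerate exceptions and test them independently.

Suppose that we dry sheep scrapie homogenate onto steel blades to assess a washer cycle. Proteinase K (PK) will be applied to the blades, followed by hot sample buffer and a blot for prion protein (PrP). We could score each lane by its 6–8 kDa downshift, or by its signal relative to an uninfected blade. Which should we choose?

Demanding the downshift resembles demanding perfect inheritance, since one missing trait overrules all other evidence. Mouse-adapted prions on steel beads can survive PK as weaker, unshifted bands. If sheep prions on blades do likewise, the washer will look better than it is. Unlike the maize exceptions, these could include every sample, so allowing a few won't help. Choose the uninfected comparison, and establish the pattern first.

1. Coat, dry and rinse infected and uninfected blades identically.
2. Run both, plus free homogenates, with and without PK, starting at 25 µg/mL for 30 minutes at 37°C.
3. Confirm that infected homogenate shifts and that clear uninfected signals vanish, titrating PK if necessary.
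4. Score PrP persisting on infected blades as contamination, whether or not it has shifted.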